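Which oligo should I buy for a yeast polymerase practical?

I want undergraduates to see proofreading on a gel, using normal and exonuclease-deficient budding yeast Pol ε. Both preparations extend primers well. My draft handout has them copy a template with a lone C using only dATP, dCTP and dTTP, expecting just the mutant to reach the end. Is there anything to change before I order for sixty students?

Buy small amounts of four templates first, each with a different lone base. Human wild-type Pol ε, given those three nucleotides at 200 µM, gets past C about as well as its exonuclease-dead counterpart, chiefly by adding A. If yeast does likewise, your class will see matching lanes and conclude that proofreading does nothing. Reports are mixed, and the human pattern may not transfer, so rehearse it yourself.

Lone A, G and T are the likelier successes. For each, leave out the complementary nucleotide and use 200 µM of each of the others, as cell-like concentrations can hide the contrast. Balance the two enzymes by their activity in a complete mix, then use several hundred DNA molecules per enzyme to discourage rebinding.

Collect four samples a minute apart at your usual yeast assay temperature. Score bypass as 100 × full-length / (full-length + stalled), without counting unused primer. Product should build while that percentage stays level and most primer remains. If the percentage rises, dilute the enzyme. Order whichever template separates the pair best.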